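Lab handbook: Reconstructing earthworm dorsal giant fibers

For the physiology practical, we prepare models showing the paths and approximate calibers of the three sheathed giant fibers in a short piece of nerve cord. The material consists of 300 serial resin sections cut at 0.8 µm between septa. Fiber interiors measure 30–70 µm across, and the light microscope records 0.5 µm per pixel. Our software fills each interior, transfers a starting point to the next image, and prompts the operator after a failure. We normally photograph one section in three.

Keep the normal sampling for this material. Omitting sections backfires when seeds must pass through interiors narrower than about 4 µm. Such targets are so easily missed that the extra failures outweigh the reduction in images. Here, even the narrowest fiber is 30 µm, or 60 pixels, wide, and minor wandering or alignment error leaves a central seed well inside it.

1. Record inner areas on the first section and calculate d = 2√(area/π). Use the interior, because that is the space in which the seed must land.
2. Photograph every third section, giving 100 images at 2.4 µm spacing. This is adequate for paths and approximate calibers and saves two thirds of the photography. Keep all slides so that a neighbor can replace a folded section.
3. Save the images in grayscale. Converting them to black and white can break the sheath outline and allow fills to escape.
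4. Align the stack and enter 2.4 µm as its spacing. Entering the cutting thickness would make the model three times too short.
5. Seed each fiber near its center and run a short stretch. This confirms that the fill settings and spacing suit the specimen before you commit to the whole stack.
6. Estimate interruptions as 3 fibers × 100 images × the observed stops per fiber per image. Time a few repairs if you need to book the workstation, since a count alone does not give hours.
7. Propagate through the remaining images and redraw any failed outline, so that a bad fill does not supply the next seed.
8. Inspect paths for jumps, and plot area changes as percentages of each fiber's mean. Confirm that every trace lies within its own sheath, because the software can fill a neighboring pale space without reporting an error.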